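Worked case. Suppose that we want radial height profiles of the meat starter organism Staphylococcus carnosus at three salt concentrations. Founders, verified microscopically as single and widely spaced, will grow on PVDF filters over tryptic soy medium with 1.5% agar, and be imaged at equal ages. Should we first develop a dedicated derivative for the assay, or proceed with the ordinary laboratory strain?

Merged colonies, the obvious concern, are dealt with by checking the founders.

A subtler issue is that the organism grows on a covering, beyond the restraint of the stiff gel. Cells capable of propulsion can exploit such a surface and distort their colonies. E. coli K-12 does so on PVDF, and needs its flagellin gene, fliC, deleted to give reproducible, symmetric shapes.

This effect requires a means of swimming, and S. carnosus is a nonmotile coccus with no flagella. It already has the property that the deletion gives E. coli, so there is nothing to remove.

Proceed with the ordinary strain on the planned plates, and compare height, diameter and local slope among independent replicates at each salt concentration.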